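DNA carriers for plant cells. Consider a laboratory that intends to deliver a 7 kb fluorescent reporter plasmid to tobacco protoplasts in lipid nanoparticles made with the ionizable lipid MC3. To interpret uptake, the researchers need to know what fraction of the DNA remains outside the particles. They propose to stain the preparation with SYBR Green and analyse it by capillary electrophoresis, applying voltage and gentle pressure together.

A single peak would not demonstrate good loading. At normal polarity in bare silica, free plasmid can travel with the particles, even under conditions that resolve free mRNA. The better starting point is to suppress electroosmotic flow with a dynamic neutral coating and apply −10 kV with 0.6 psi, looking for free DNA ahead of the particles.

Both added plasmid and propanol disruption should enlarge that early peak, at the position of plasmid alone. To attempt a percentage, divide free DNA in an intact aliquot by total DNA in a fully disrupted one and multiply by 100, calibrating each with matrix-matched standards. Raw area fractions are unsuitable because disruption increases fluorescence.

Is reversal certain to work here? No. The overlap and the separation rest on unquantified traces of one roughly 3 kb plasmid with ALC-0315 particles, and both size and lipid differ here. Run plasmid, intact particles and two known spikes in both modes, and adopt whichever gives a separate peak with the expected growth. If neither does, use an independent assay.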